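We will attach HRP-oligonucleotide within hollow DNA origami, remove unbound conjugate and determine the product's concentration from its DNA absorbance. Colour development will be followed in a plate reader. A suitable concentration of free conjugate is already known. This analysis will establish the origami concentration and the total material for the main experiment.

The primary quantity will be r, the blank-corrected initial rate per mole of origami divided by the corresponding rate for free conjugate. We will not presume that r equals one, because the DNA measurement includes vacant structures and confinement may influence the enzyme.

Nor will we borrow a value. Tubes with four capture strands can fall about fivefold short with oPD at pH 5, and further with TMB, while highly loaded closed cages can exceed free turnover roughly tenfold with ABTS at pH 7.5. The evidence is inconsistent and its explanation untested, so we will check our construct directly.

Independent loadings will be assayed across 0.1–40 times the reference concentration in the final buffer and substrate. Reference wells will include origami unable to capture enzyme. Mock-loaded, purified origami lacking capture strands will show carryover.

The working concentration will be the reference concentration divided by r, confirmed at the intended reading time. Total material will cover all wells and repeats, divided by recovery. Without occupancy data, we will not interpret r as turnover per enzyme.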